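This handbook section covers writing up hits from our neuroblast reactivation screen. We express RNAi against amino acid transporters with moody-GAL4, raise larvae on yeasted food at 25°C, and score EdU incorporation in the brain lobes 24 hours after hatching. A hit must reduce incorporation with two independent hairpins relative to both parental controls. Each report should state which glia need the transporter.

Reporting "subperineurial glia" would overstate the result. Here moody-GAL4 also labels almost half of neuropil glia, so either population, or both, could be responsible.

1. Raise moody-GAL4, UAS-histone-RFP larvae under screen conditions, because that proportion rests on limited evidence.
2. Stain for Repo at 24 hours and classify glial nuclei throughout each lobe by position and shape, hiding RFP to avoid bias.
3. Divide labeled nuclei by total nuclei for each subtype, which reveals where the hairpins are expressed.
4. Report every substantially labeled subtype, because hairpins sharing a driver cannot distinguish among them.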